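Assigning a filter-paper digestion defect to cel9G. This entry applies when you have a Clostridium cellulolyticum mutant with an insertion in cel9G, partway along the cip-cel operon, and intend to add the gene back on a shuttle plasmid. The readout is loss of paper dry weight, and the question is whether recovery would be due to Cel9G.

Recovery alone cannot answer this. When an insertion silences later genes, a single-gene plasmid can restore a downstream protein too. The demonstrated case is Cel48F, with one cipC insertion and one plasmid in this species, so a cel9G mutant needs its own check. Empty vector restores neither protein, and matching clones offer no assurance, since in practice all independent transformants can share the effect.

Take samples from the wild-type, mutant, empty-vector and complemented paper cultures, including supernatant. Load equally and immunoblot for Cel9E and other relevant downstream enzymes. Confirm that the blots detect small amounts.

If the mutant has normal downstream RNA and protein, accept ordinary complementation.

If the enzymes appear only in the wild type and digestion recovers, credit Cel9G.

If an enzyme reappears with the plasmid, the rescue is confounded, although the band does not reveal why it returned. Test an equally polar allele that preserves Cel9G function, an approach with practical use but no comparative testing. Normal digestion supports a role for Cel9G. Lacking that allele, try deleting the downstream genes and complementing again, and credit Cel9G if rescue persists.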